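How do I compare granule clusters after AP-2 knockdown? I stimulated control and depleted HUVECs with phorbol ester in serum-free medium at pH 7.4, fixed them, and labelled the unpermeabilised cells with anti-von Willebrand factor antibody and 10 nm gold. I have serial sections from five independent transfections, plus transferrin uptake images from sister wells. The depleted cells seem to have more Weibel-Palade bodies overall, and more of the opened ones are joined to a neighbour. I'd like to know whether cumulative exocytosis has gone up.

Best answer: A straightforward knockdown-versus-control comparison will do.

The time to worry is when cells secrete with anti-VWF antibody in the medium. The antibody holds cargo at the exit site, and together with something that slows release, such as actin disruption, it can produce far more cumulative fusion than either does alone. Having antibody in both groups does not cancel that. You labelled after fixation, though, and your medium was neutral, so VWF could unfurl normally. You need no additional arms.

1. Check your sister wells to confirm that the knockdown blocked transferrin uptake.
2. Code the image stacks so that the scorer cannot tell the groups apart, and sample cells in the same way for both.
3. Identify fused granules by their gold label, and follow each through the sections so that it is counted once.
4. Score it as positive if its membrane clearly touches another granule. Being nearby is not enough.
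5. For each group in each transfection, divide positive fused granules by all fused granules. Use this fraction because AP-2 depletion increases granule number, which could raise raw counts by itself.
6. Subtract control from knockdown within each transfection. Report the mean of the five differences, with a 95% confidence interval of mean ± 2.78 × SD/√5, where SD is the standard deviation of those differences.

If the fraction rises, report it as an effect of AP-2 depletion. That would fit the idea that clathrin-mediated retrieval normally removes fusion machinery from an opened granule before another can join it, although build-up of that machinery has not been shown directly.

State in your methods that membrane contact stands in for fusion. If you want to establish the order of events too, film fluorescent VWF in the same medium, and expect lower values because emptied granules become invisible.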